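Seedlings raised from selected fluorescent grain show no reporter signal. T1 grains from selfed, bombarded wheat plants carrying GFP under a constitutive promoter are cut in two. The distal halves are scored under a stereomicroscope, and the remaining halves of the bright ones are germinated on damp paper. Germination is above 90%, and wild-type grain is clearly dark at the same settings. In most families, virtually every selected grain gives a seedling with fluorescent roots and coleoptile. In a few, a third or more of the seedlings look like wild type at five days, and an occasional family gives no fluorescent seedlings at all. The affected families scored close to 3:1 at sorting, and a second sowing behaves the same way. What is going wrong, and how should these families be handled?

Most likely the transgene is inherited but not expressed in the seedling. The distal half reports only endosperm expression, so a 3:1 ratio doesn't guarantee an expressing plant, even with a constitutive promoter. Silencing of multicopy biolistic inserts, which can segregate as one locus, is a plausible but unproven cause. Completely dark families could instead have a truncated promoter or insertion site that restricts expression to the grain.

Run GFP PCR on about ten dark seedlings per family, with bright siblings and wild type as controls. Positives confirm an expression problem. If they are negative, genotype fresh, matched grain halves to check for scoring or tracking errors.

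Drop affected families if you can, and advance several low-copy events, confirming seedling fluorescence before potting. Check that endosperm and seedling agree in each new event before sorting on grain. For an irreplaceable event, keep the brightest seedlings and check expression through T2 and T3, including any gene of interest, because silencing often worsens.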